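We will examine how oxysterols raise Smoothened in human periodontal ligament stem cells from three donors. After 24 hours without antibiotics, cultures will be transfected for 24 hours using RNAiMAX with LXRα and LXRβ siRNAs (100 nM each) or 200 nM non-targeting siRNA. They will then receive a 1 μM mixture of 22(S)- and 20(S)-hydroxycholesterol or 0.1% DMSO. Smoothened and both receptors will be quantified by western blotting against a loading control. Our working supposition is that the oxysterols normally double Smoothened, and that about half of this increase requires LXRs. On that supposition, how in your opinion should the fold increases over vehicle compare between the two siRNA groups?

I'll take the arithmetic first. If vehicle is 1 and oxysterols raise Smoothened to 2, the increase is 1 unit. Removing the half that requires LXRs leaves 1.5, provided each group is compared with its own vehicle.

I wonder whether transfection itself could blunt the response, since cationic lipid can disturb membranes and sterol handling, and 200 nM siRNA is high enough to cause stress or compete for the silencing machinery. However, both groups receive the same total siRNA and, presumably, the same amount of RNAiMAX. Any sequence-independent effect should therefore fall on both. It could shrink both responses, but to mimic LXR dependence it would have to act much more strongly in the knockdown group, and nothing here suggests that. A control response still near twofold would also show that general blunting is small.

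I also consider whether the knockdown will be deep enough. Residual receptor could sustain part of the LXR-dependent response, so if only about 70 to 80% of that contribution were lost, I would roughly estimate 1.6 to 1.65-fold. That narrows the gap without reversing it, and the receptor blots will show how much protein remains. Because unliganded LXRs can repress their targets, depletion might also shift basal Smoothened and alter the ratio. I have no particular reason to expect a large shift, and comparing the two vehicle lanes will reveal one.

On your supposition, I expect about a 2-fold increase over vehicle with non-targeting siRNA and about 1.5-fold with combined LXRα and LXRβ siRNAs, or slightly more if knockdown is incomplete. The induction should be reduced but still present, with the increment above vehicle roughly halved and the fold value about three-quarters of the control's. The dose-matched non-targeting group is the right comparator for that conclusion.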